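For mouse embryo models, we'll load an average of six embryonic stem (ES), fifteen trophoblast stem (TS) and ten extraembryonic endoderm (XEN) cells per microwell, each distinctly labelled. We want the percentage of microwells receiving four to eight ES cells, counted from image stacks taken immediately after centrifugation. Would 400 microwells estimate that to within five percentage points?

Your mixture has two cell types seeking the same surface, where an increase in one can crowd out the other. For that to bias a measurement, the readout must depend on who attaches to whom. XEN grips ES more tightly than TS does, and at ten cells instead of five it can wrap ES and keep TS away. Labs report this inconsistently, so anyone studying the later structures should check it in their own lines.

It may well happen in your wells, but you are counting before sorting, and later rearrangement cannot change how many cells landed. Use the ordinary binomial calculation. At worst, 400 microwells give a 95% margin of 1.96 × √(0.25/400), or 4.9 percentage points. Keep the mixture, choose 400 microwells at random, and report the proportion with its interval.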